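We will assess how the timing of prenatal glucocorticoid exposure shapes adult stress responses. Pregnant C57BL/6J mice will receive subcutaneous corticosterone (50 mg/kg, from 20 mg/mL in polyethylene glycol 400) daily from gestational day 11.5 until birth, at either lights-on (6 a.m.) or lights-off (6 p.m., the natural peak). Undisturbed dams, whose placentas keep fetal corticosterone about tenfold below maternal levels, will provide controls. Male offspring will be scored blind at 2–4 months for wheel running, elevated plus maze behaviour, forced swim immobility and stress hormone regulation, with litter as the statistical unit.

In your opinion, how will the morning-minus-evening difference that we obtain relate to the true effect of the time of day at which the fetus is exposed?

I picture what reaches the fetus after each injection. A 30 g dam receives about 1.5 mg of corticosterone in 75 µL. Within minutes her blood level climbs, binding globulin fills, and free hormone reaches the placenta in amounts that its inactivating enzyme, 11β-HSD2, cannot fully remove. Could the morning and evening fetuses receive different doses? Placental metabolism and maternal clearance may vary through the day, but this bolus should swamp the barrier at either hour, and it dwarfs the natural difference between trough and peak. The barrier also weakens in late gestation in both groups. A dose explanation would need a substantial, consistent difference in transfer, and I would expect only a modest one.

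Next I wonder whether the fetus still experiences a timed pulse. As the PEG disperses, some steroid may precipitate under the skin and dissolve slowly. Erasing the contrast would require nearly level exposure around the clock. Corticosterone clears quickly, so I expect a peak over the first few hours and a lower tail, leaving exposures twelve hours apart distinct, if slightly blurred.

Then I consider the dam, who is handled as she settles to sleep in one group and as she wakes in the other. Her own hormonal response to the needle is brief and small beside this dose. Disturbed rest or altered nursing could contribute, and undisturbed controls cannot isolate that, but one short daily handling is unlikely to dominate. Receiving corticosterone out of step with her rhythm is itself part of the timing being tested.

I therefore expect your difference to reflect the true timing effect reasonably well in direction and rough size, at this pharmacological dose, with morning exposure probably the more disruptive. Fetal hormone time courses and vehicle groups at both hours would confirm that reading. Attributing the effect specifically to the fetus's own clock would need a separate experiment.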